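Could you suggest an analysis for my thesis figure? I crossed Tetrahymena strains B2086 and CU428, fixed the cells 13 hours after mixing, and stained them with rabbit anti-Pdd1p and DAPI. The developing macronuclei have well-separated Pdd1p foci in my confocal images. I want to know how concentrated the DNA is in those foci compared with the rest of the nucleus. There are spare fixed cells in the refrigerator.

You will need those spare cells. These foci stain weakly with DAPI but strongly with an anti-DNA antibody, so your current images would suggest depletion where DNA is probably concentrated. The reason is unknown, which makes switching to propidium iodide an unproven fix.

1. Stain with a mouse antibody that recognizes double-stranded DNA regardless of sequence, alongside your rabbit anti-Pdd1p and DAPI. Adjust antibody concentration and permeabilization until contrast is stable. Bright rims alone may mean poor penetration.
2. Outline foci from Pdd1p in single sections, and fill any holes in the DAPI nuclear mask.
3. For each DNA label, use identical regions to calculate R = (mean focus intensity − background) / (mean nucleoplasm intensity − background). Expect the antibody above 1 and DAPI below 1.
4. Check that DNase removes the antibody signal and RNase does not. Omit the anti-DNA antibody to detect bleed-through or cross-reaction.
5. Support the result with fluorescence in situ hybridization (FISH) for an eliminated repeat, followed by Pdd1p immunostaining.

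Present both ratios as relative staining, because the underlying evidence is qualitative and antibody binding also depends on accessibility.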